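Biological material keeps its own clock running after we put it away, even in the cold. That is the thread through today's reading.

Respiratory syncytial virus carries a surface protein that spontaneously and permanently refolds. A few days in the refrigerator can remove most of the original shape, although an antibody recognising both shapes still reports plenty of protein.

Cattle blood changes faster. Its neutrophils, the white cells that engulf bacteria, start programmed death within hours despite chilling, so a working day's delay lowers their survival and oxidative response. In neither case would the tube look any different to me.

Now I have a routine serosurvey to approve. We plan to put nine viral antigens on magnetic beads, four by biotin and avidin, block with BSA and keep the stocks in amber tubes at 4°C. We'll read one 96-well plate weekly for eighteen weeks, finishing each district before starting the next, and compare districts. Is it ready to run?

The plan treats a preparation as constant for months, during which its less stable components can become something else. My antigens are in the position of that viral protein, and eighteen weeks is their version of the blood's working day. Refrigerated beads do drift over weeks, biotinylated antigens especially. Protein instability is the probable reason, though I can't say that it is refolding. Signals can also go up as well as down. Since district follows bead age, we could map differences that don't exist.

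So the storage step must change. I needn't rush the work as I would with live cells, because coupled beads, including those with avidin, tolerate being frozen and thawed once. Directly after blocking, we'll put single-use portions of 60,000 per region at −80°C in our usual PBS, BSA, Tween and azide buffer. A day later, thawed and refrigerated portions should give overlapping serum curves. Eighteen weeks fits the six-month working limit, but that limit comes from experience alone, so I'll require freshly thawed control serum on each plate and no refreezing.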